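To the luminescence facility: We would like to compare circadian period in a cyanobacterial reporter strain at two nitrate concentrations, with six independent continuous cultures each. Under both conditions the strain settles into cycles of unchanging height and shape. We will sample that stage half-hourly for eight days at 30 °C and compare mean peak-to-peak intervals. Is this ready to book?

Reply: You are relying on a single timing marker, and agreement among cultures cannot expose an error that the marker gives them all. That matters in faint, fading rhythms, where different period estimators can assign opposite signs to a treatment effect, probably because the wave deforms from one cycle to the next.

For markers to give different periods, however, their positions within the cycle must drift relative to one another. Your waveform repeats unchanged in both conditions. Even if nitrate made every wave more lopsided, it would displace each peak equally and leave the intervals alone. Troughs and crossings would return the same period as peaks, apart from noise.

Please book the run as written. Calculate one mean peak interval per culture, compare the two groups of six, and report the difference with its confidence interval.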